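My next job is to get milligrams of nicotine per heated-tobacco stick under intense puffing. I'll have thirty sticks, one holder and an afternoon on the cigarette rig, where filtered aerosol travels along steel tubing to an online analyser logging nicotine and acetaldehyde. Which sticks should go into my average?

That is a lot of wall for a trace compound to pass, and walls can take things out of a sample. I remember that indocyanine green dye images as a ring in narrow PTFE tubes, probably because it clings to the plastic.

Nicotine left in my tubing or filter would make the yield too small. With heated tobacco specifically, peaks can shrink and lag stick by stick, even where cigarettes behave. Growing deposits probably soak it up, so a late plateau could fool me.

The first sticks on a clean path are the ones to average. I'll start with washed lines and an unused filter, run ten, and cut off before nicotine slips behind acetaldehyde or its yield declines. Then I'll clean, check that both recover, and repeat in batches of that size.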